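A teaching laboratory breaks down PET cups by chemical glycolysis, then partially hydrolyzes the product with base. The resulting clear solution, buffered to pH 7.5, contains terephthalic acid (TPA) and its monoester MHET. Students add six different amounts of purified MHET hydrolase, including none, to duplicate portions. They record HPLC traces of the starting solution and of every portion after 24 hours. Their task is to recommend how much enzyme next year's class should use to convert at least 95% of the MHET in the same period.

**Question 1. Most people would begin by plotting the 24-hour result against dose and reading off the smallest sufficient amount. Is that justified here?**

Yes. That reading becomes unreliable when a free MHET hydrolase accompanies a PET hydrolase working on solid plastic. There it can impede depolymerization even at low doses, while the reward for removing inhibitory MHET comes late. More enzyme may mean purer product but less conversion after one day, with an intermediate dose winning only after about two. These cups were broken down chemically, however. The tubes hold neither plastic nor PET hydrolase, so that interference cannot occur.

**Question 2. How should the students reach their recommendation?**

They should first convert peak areas into molar concentrations with TPA and MHET standards, allowing for dilution. For each tube, the fraction converted is 1 − (final MHET / initial MHET). They should then check that the TPA gained matches the MHET lost, and inspect the enzyme-free tubes for spontaneous hydrolysis. Next they should plot the fraction converted against dose, expecting a rise toward a plateau. The recommendation is the lowest dose at which both duplicates reach 0.95, confirmed on a newly prepared solution. No additional sampling times are needed, because next year's class will also stop at 24 hours.

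**Question 3. What change to the exercise would call for more than this?**

Digesting PET powder with both enzymes in one tube would. Findings on interference differ among laboratories, so the class would need to check its own pair. Students would fix the PET hydrolase, vary the MHET hydrolase, and sample every 12 hours for at least two days. They would divide total moles of aromatic product by the zero-dose total at each time, then choose the dose at the planned harvest.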